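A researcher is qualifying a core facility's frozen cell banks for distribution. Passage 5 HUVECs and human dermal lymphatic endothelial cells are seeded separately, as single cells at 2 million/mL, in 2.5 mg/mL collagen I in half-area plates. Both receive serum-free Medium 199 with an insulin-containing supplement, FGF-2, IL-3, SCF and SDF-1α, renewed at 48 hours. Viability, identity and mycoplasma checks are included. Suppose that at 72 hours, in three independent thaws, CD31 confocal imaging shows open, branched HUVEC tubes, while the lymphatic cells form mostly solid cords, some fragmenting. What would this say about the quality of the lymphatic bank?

Start with what the comparison establishes. Open, branched HUVEC tubes show that the collagen, supplements and imaging can support and reveal lumen formation. A failed gel or an inactive cytokine stock is therefore unlikely. The same lymphatic outcome across three thaws also argues against a handling accident, although it cannot separate a consistently poor bank from a consistently unsuitable assay.

Next consider whether the cells are damaged or misidentified. Freezing injury, mycoplasma or overgrowth by another cell type could each give poor morphogenesis, but the included checks address these directly. Passage 5 is within the ordinary working range for dermal lymphatic cells. Weaker CD31 staining might make their outlines harder to follow, but would scarcely explain both solid cords and fragmentation.

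Then ask what healthy lymphatic cells would do in this medium. The combination of IL-3, SCF and SDF-1α with FGF-2 and insulin is tailored to serum-free tube formation by blood vascular endothelium. Lymphatic endothelium relies heavily on VEGF-C signaling through VEGFR-3 for survival and sprouting, and here there is no VEGF-C, serum or supporting stromal cell. FGF-2 offers some support, but an equivalent response to the three cytokines cannot be assumed. Perfectly good lymphatic cells could therefore elongate, connect, fail to open lumens and begin regressing by 72 hours. Renewing the medium at 48 hours would not supply anything it lacked originally. This explanation survives because HUVECs are a positive control only for their own lineage.

The result thus says little about the quality of the lymphatic bank and is no basis for rejecting it. A mismatch between cells and conditions is the more likely reading, though a functional defect remains possible. Judge the bank on viability, lymphatic identity and mycoplasma status, and make any functional claim only after comparing it with a known good lymphatic lot in VEGF-C-containing conditions that support that lot.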